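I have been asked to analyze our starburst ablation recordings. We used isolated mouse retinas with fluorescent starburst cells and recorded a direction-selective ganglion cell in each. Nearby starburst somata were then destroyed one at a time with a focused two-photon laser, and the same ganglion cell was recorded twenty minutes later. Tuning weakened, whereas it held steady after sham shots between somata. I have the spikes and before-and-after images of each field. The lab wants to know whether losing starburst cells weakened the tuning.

A hasty report could blame starburst cells for the effects of a wider lesion, if the killing agent had been free to reach other cells. That is the worry with an injected immunotoxin. Its antibody may stain only starburst cells, yet uptake in living tissue can deplete horizontal cells just as badly. In that case I would want vertical sections stained for calbindin, with counts across the retinal depth.

Our cells, however, were killed individually with a laser. Nothing was delivered for horizontal cells to take up, and two-photon damage is concentrated near the focus, well away from their layer. Twenty minutes also leaves no time for altered development. A survey of the other layers has no purpose here.

I will do the usual analysis. I'll confirm from the images that the targeted cells died and their immediate neighbors stayed intact, calculate each ganglion cell's change in direction selectivity, and compare ablation with sham, using animals as replicates. If the difference holds, I will report that local starburst loss weakened tuning.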